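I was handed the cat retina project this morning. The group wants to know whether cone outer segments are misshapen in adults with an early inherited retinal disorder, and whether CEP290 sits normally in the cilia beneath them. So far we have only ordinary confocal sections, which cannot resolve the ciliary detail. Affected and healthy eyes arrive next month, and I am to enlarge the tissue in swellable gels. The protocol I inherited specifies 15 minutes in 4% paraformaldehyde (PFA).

Shape is my readout, so I cannot afford a preparation that deforms healthy cells. Dog outer segments break and swell unevenly after such brief fixation, probably because the stacked membranes are poorly stabilized. If cats behave similarly, I could mistake that damage for disease, and normal tubulin staining would falsely reassure me.

I will therefore start with eyecups held in 4% PFA for 3 hours and moved to 2% for another 24. My instinct says this will restrict swelling, but canine tissue still expands about fourfold, with centrin and CEP290 in place. I must keep the accompanying 90 minutes of SDS denaturation at 95°C.

The support is limited and comes from dogs, so I will first try both timings on matched healthy cat tissue. I need rhodopsin and cone arrestin images beside an unexpanded section to judge damage. Separately, I need final over initial gel diameter, which should be near 4.2. I will also compare CEP290 brightness, since it might drop. Then affected and healthy eyes all get the same schedule.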